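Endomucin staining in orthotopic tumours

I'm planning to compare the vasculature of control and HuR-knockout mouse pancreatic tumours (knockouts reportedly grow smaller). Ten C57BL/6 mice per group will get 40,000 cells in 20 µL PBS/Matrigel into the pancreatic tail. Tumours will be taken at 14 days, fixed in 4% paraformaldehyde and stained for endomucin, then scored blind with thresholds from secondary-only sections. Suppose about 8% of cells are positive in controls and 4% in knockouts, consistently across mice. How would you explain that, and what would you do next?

My first thought is that the knockouts will probably be smaller at day 14, so I could be comparing stages of growth. Could size alone halve the endothelial fraction? The readout is already normalised to cell number, so small tumours would have to be intrinsically much less vascular. Yet small orthotopic tumours sit close to a rich pancreatic blood supply, while larger ones tend to develop poorly vascularised centres. Size would more likely narrow this gap than create it. The exception would be barely established nodules consisting largely of Matrigel, which would be obvious on H&E.

Next I consider the denominator, since HuR loss could draw in immune cells and dilute the endothelium. Going from 8% to 4% that way would require roughly twice as many cells for the same amount of endothelium. That is a large change, and counting vessels per area of viable tumour on the same slides would expose it. A modest contribution is possible, but I doubt it would explain the whole result.

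So I'd read this as a real reduction in the vascularity of knockout tumours. The host endothelium still has HuR, which points to altered signalling from the cancer cells. HuR stabilises pro-angiogenic transcripts such as VEGFA, so reduced secreted signals are the likeliest explanation, with altered vesicle cargo or indirect stromal effects also possible. It wouldn't yet show that having fewer vessels causes the slower growth.

Next I'd confirm with CD31 or ERG, measure vessel density, and plot it against tumour weight, adding a size-matched harvest only if the two track closely within groups. I'd then re-express HuR in the knockout cells to test for rescue, compare conditioned media in an endothelial sprouting assay, and use intravenous lectin and pimonidazole to see whether perfusion falls and hypoxia rises.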